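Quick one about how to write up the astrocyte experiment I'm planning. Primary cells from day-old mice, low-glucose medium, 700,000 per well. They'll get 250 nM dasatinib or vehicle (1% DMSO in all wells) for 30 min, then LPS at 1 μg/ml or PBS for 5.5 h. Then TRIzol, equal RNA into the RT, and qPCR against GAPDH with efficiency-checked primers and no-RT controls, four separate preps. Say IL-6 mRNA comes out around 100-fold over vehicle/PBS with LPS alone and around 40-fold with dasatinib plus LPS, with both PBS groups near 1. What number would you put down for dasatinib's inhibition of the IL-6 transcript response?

The signal begins as IL-6 mRNA in cells exposed to drug for six hours in total. Dasatinib could kill or detach some cells, whose RNA would then be discarded with the medium. However, loading equal RNA and normalising to GAPDH largely removes any effect of cell number, and little division occurs in six hours anyway. Toxicity would have to remove the strongest responders selectively, or badly impair the survivors, to mimic a drop this large. That is unlikely at 250 nM over this interval, and cell appearance and RNA yield offer an easy check. The 1% DMSO is fairly high but is shared by all wells.

Within the cells, the transcript is being made, translated and degraded, so its abundance at harvest reflects both synthesis and decay. Secreted protein leaves with the medium and is not measured. Losses during TRIzol extraction and reverse transcription should affect IL-6 and GAPDH in similar proportions across groups, while the no-RT controls cover genomic DNA and the primer checks support the conversion of cycles to fold change.

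At the final division, a shift in GAPDH could distort the ratio. To explain the whole effect, dasatinib would have to raise GAPDH 2.5-fold, or about 1.3 cycles at equal RNA input. That is improbable in six hours and would be visible in the raw Ct values. Both PBS groups sitting near 1 also argues against it and means that the two responses share a baseline.

The induced response therefore falls from 100 − 1 = 99 to 40 − 1 = 39, giving 1 − 39/99, or 60.6% inhibition. The figure to report is about 60% inhibition of LPS-induced IL-6 mRNA at 5.5 hours, calculated within each preparation and presented as the mean and spread of the four.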